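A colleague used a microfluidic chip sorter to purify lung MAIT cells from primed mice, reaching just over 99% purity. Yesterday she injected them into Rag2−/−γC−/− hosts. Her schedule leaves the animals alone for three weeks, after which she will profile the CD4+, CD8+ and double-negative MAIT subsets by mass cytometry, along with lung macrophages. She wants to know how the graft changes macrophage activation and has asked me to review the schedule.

Three weeks in an empty host lets trace conventional T cells reach a tenth or so of the graft, and they too can activate macrophages. She should inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and on day 5 or 6, then stop. Although many MAIT cells carry these targets, this short course clears the contaminants while leaving eventual MAIT frequency and all three subsets largely intact. Her panel can stay. Evidence for subset preservation is limited, so she should compare counts and proportions with a few untreated recipients.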